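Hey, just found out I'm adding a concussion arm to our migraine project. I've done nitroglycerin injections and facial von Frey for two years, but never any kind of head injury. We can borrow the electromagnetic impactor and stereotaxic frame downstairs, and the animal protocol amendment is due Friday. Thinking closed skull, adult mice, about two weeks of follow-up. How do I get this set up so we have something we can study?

I'd start with a single midline closed-skull impact versus sham, followed by a low-dose nitroglycerin challenge at two weeks. That gives you both acute hypersensitivity and lingering sensitization, using assays you already know.

For 10 to 12 week old C57BL/6J mice, reasonable starting settings are a 5 mm blunt tip, 5 m/s, 1 mm depth and 100 ms dwell, midway between bregma and lambda. Severity varies by rig, so ask the owners for their settings and training. Use isoflurane (3 to 4% induction, 1.5 to 2% maintenance) with warming, and support the head on a pad without rigid ear bars, which can cause injury. Leave the scalp intact, since an incision confounds facial testing. Shams get identical shaving and anesthesia time.

Practice on cadavers, positioning by external landmarks and inking the tip to verify contact. With repeated rotational impacts, hits over bregma can sensitize the face while hits about 5 mm farther forward may not, despite similar righting delays. That may not carry over to your impactor, so pilot about six mice per group, comparing sham, your starting site and bregma at the same settings. Look for delayed righting without fractures or visible bleeding, and choose the site by lower thresholds in the first few days. For the main study, budget 10 to 12 per group per sex, refined using your own variance.

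Take two baselines, then test blind on days 1, 3, 7 and 13. Once thresholds recover, give nitroglycerin at 0.1 mg/kg, or a dose you know leaves shams unaffected, and test over four hours. Include vehicle groups if you can. Your usual migraine dose would probably sensitize everyone.

For Friday, request a range of settings (say 3 to 5 m/s and 1 to 1.5 mm), both impact sites, pilot animals, about 10% extra for losses, and follow-up to four weeks in case recovery is slow. Include up to three impacts 24 to 48 hours apart as your fallback if one does too little despite correct placement. Weight drop with a freely moving head is another option if rotational injury matters most.

Call your vet today about analgesia, because NSAIDs and opioids can alter your readout, and any withholding needs justification and a rescue plan. Specify daily monitoring and humane endpoints, including skull fracture, persistent seizures, failure to right within 15 minutes and 20% weight loss.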